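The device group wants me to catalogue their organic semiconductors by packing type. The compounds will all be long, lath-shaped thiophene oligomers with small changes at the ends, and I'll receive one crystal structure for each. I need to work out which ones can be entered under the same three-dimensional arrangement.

The lath shape stands out. With such anisotropic molecules, Mercury's default 15 can all match inside one double layer despite different stacking. XPac alone won't settle it, since alternate molecules can produce its 3-D result.

I'll pair core-atom XPac with a 20-molecule overlay (differences allowed, 20%, 20°), moving to 30 if it remains within that layer. That's workable for chalcones but unproven for these oligomers, so I'll inspect each match. Two compounds will share an entry only if XPac misses no molecule and a complete overlay visibly carries into the next double layer.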